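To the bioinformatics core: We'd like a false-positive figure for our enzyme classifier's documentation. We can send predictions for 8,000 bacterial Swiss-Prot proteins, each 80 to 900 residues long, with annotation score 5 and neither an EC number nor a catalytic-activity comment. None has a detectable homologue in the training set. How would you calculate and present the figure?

Leakage from training would normally be our first question, but your homology exclusion answers it. What concerns us is treating "not stated" as "no". When an answer key is built that way, its omissions are charged to whatever is being tested.

In your set, each unlabelled enzyme that the classifier recognises would become an error, so the documentation would tend to undersell it.

Score 5 means abundant annotation, and those two empty fields still don't prove a protein noncatalytic. Perhaps only three in five such entries have support for a noncatalytic role, though this varies.

Please send the accessions first, and hold back the predictions. We'll pull current names, families, Gene Ontology terms and cautions, and assign each protein to enzyme, likely enzyme, uncertain or supported nonenzyme. Then we'll tabulate each grade's size, mean probability and fraction flagged. Label the overall figure "positive calls among proteins lacking enzyme annotation", and print beside it the rate for supported nonenzymes, both alone and pooled with the uncertain grade.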